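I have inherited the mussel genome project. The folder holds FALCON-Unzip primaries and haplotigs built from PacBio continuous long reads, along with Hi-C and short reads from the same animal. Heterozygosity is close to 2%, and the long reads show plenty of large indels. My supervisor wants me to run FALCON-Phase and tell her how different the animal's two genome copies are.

What happens to a haplotig that ends inside one of those indels? Its tip has nothing to match, and default placement keeps only the aligned span. I would be deleting the divergence I am meant to measure, possibly a few percent of the assembly. Chaining cannot help, since it stops at the outermost match.

So I need to change the script that turns alignments into placements. Each placed haplotig gets start zero and end equal to its length, while its alignment still anchors it to the primary.

Beforehand, I'll purge duplicates, match haplotig names to primaries and save a Merqury baseline. Support for the edit is thin, so I'll mince both ways and compare totals with the input, setting unplaced haplotigs aside. If the default loses little, I'll keep it.

After phasing, missing k-mers at half the homozygous depth should hardly increase across both phases combined. That shows retention, though it cannot establish correct placement.

Her divergence figure must come from unzip-style haplotigs aligned to phased primaries. Pseudohaplotypes would look identical wherever a haplotig is lacking.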